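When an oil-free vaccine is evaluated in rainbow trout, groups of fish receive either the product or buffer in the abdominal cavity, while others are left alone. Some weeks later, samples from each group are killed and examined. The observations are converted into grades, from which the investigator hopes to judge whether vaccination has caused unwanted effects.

A grade reflects only what its definition includes. Speilberg grades chiefly describe adhesions, with pigment appearing only at 5–6. Because trout frequently become pigmented without adhesions, even after unadjuvanted bacterin, low grades can conceal reactions.

Each feature therefore needs its own 0–3 score (none, single, moderate, extensive), with pigment sought in the injection-site fat. Fluid and microscopic fibrin fall outside all these definitions. Hence, record distension before opening and fluid afterwards, and stain fixed tissues for fibrin with martius scarlet blue. Compare everything with simultaneous controls, which can also carry pigment and fibrin.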